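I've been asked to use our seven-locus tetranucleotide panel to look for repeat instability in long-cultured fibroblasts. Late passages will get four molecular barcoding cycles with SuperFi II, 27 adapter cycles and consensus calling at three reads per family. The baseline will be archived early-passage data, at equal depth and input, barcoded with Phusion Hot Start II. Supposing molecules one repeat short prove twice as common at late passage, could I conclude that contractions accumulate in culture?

My two groups would be copied by different tools, and the signal I want is also a mistake those tools make. Equally good ratings for one kind of mistake don't guarantee equal rates of another. Nor can voting among copies reliably undo a mistake made at the start, since the copies inherit it.

Here a real contraction looks exactly like polymerase stutter, and passage number coincides with barcoding enzyme. On this panel I should provisionally expect about 3% consensus stutter from SuperFi II and half that from Phusion. I could therefore get the whole doubling from cells that haven't changed.

So I couldn't draw that conclusion. Both enzymes proofread and carry a DNA-binding domain, yet they differ about twofold in stutter, and nobody knows why. The enzyme in those four cycles can matter more than the one in the next 27, and consensus lowers both rates while keeping the ratio.

I'll prepare early and late DNA together with one lot of Phusion for barcoding, at 0.1 U per 10 µL, and one adapter enzyme. Known single-source DNA will go alongside. At each locus I'll divide one-repeat-short reads by all assigned reads, before and after consensus, and consider only a late-passage excess over that measured background.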